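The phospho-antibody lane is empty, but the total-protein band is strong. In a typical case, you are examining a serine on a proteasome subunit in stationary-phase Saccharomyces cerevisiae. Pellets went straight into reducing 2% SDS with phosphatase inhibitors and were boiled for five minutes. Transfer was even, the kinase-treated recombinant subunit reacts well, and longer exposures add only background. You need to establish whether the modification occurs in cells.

The usual response is to immunoprecipitate from more of the same lysate, which may only concentrate protein that has already lost its signal. Hot SDS extraction can eliminate phospho-specific detection despite inhibitors, leaving the total band intact. A recombinant control loaded directly cannot expose this loss. Compare extractions first.

1. Collect two equal pellets from one culture at 4°C, and freeze them at once in liquid nitrogen.
2. Process the first in hot SDS.
3. Take up the second in about 300 µl of cold buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors. For denaturing lysis, use 8 M urea.
4. Disrupt it with 0.5 mm glass beads in roughly three one-minute bursts, chilling between them. Target 5 µg of protein per µl.
5. Mix with SDS loading buffer. Reserve half unheated, and hold half at 95°C for five minutes.
6. Blot about 50 µg of each preparation from a single gel. Compare phospho-signal divided by total signal, which ranks the preparations without measuring occupancy.

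If only bead lysis yields a band, the earlier blank depended on sample preparation. Drop the heating step if it removes that band. If the band survives heating, suspect another difference, such as detergent, reductant, pH or disruption. If no lane responds, add phosphorylated recombinant subunit before lysis to assess recovery, then explore enrichment and culture conditions.

Verify a recovered band by checking that it moves when the subunit is tagged or truncated, and that neither a viable site mutant nor excess unphosphorylated recombinant subunit produces it. Sensitivity to phosphatase adds support.

This advice rests on qualitative evidence for one antibody and site, with the mechanism unknown, and the heating and spike tests are only suggestions. Retain hot SDS when it matches or beats bead lysis, since most phosphoserines withstand short boiling and native extracts may contain active phosphatases.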